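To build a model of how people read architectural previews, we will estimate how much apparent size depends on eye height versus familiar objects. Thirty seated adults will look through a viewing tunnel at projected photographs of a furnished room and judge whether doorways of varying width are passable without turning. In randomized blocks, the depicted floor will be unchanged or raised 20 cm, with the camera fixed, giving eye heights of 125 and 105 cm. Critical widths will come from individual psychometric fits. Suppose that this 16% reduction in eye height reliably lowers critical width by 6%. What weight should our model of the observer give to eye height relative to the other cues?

If apparent size were scaled entirely by eye height, lowering it from 125 to 105 cm would enlarge the apparent doorway by a factor of 125/105 and reduce critical width by 16%. If eye height were ignored, critical width would stay constant. The observed shift therefore suggests a weight of 6/16, about 0.38, or ln(0.94)/ln(0.84), about 0.35, for cues combined on a logarithmic scale. That interpretation requires the whole manipulation to reach the response while competing cues stay fixed.

In the photograph, furniture that rises with the floor keeps approximately its angular size, so it still signals an unchanged doorway. The tunnel limits competing information from the real floor. Shoulder width and a proportional safety margin cancel within each observer, and random response noise mainly flattens the psychometric function without moving its midpoint. None of these undermines the calculation.

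However, the observer must recover eye height from the picture. The relevant quantity is the distance from the doorway's base to the perceived horizon, and nothing here establishes that it shrinks by the full 16%. If the raised floor is partly seen as a platform, some of the change is discounted. A weight of 0.75 on a registered change of 8% would produce about the same result as a weight of 0.38 on the full change.

More can be lost between perception and response. With the camera fixed, a given doorway has the same image width in both conditions. An observer who remembers a cutoff on the screen, or tends to divide each block's widths evenly between yes and no, will show a reduced shift without using the furniture at all. Randomizing blocks does not remove either tendency.

The model can thus use 0.35 as an empirical exponent relating critical width to depicted eye height in this display. Treating it as the observer's relative cue weight risks understating eye height, and the remaining 0.65 cannot be assigned to familiar objects. The relative weight is not identified by this experiment.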